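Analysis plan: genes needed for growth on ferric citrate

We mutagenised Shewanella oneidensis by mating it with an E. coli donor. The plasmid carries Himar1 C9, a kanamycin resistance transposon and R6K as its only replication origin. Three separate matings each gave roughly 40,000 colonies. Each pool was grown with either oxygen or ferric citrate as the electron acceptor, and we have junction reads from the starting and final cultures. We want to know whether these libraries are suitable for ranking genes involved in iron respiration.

We will use the C9 libraries as built. The choice of enzyme needs another look when transposase and transposon must be propagated together on a replicating plasmid. Leaky expression during that growth may destroy the donor or disrupt essential genes, and declining transformants would justify using the milder E137K enzyme under tighter control. However, R6K requires the Pir protein, which Shewanella lacks. Our plasmid is a suicide vector that need not persist in the recipient, so high activity helps.

The analysis will proceed as follows.

1. We will trim transposon ends, discard plasmid-derived reads and map the remaining junctions to genomic TA sites.
2. We will subsample reads to check sequencing depth, then check whether unique sites plateau as matings are combined.
3. We will normalise counts between samples and sum them by gene, flagging genes with too few starting insertions to assess.
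4. We will compare ferric citrate with oxygen using log2 abundance ratios, treating the matings as replicates and controlling the false discovery rate.

If coverage is still rising, we will perform more matings with the same donor.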